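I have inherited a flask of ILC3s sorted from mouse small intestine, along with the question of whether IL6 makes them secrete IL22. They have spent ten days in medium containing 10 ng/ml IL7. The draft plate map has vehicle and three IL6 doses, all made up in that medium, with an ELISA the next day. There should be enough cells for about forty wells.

That map would only tell me what IL6 does alongside IL7. IL7 can induce almost no IL22 itself yet amplify the IL6 response, so its contribution would survive subtraction of a perfectly clean vehicle control. The evidence is limited to one mouse lymphoma line, so I need to check these cells.

I'll wash thoroughly, prepare everything in IL7-free medium, and run IL6 at 0, 1, 10 and 50 ng/ml, with and without IL7 added back at 10 ng/ml. Including 10 ng/ml IL23 as a positive control in both arms makes forty wells in quadruplicate. If cells run short, I'll sacrifice a dose and keep both arms.

At 24 hours I'll measure IL22 and count live cells in each well. I'll subtract each arm's own zero-IL6 mean, then compare the increases. A consistently larger increase with IL7 across separate sorts means a more than additive response.

Dying cells could produce that pattern too, so I'll recalculate per viable cell and confirm that the deprived wells still respond to IL23. If they don't, I'll shorten the assay.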